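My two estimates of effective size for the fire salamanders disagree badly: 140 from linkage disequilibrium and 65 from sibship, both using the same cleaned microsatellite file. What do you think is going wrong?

My first suspect is false half-sibships pulling the sibship estimate down, which is common with 10 to 20 microsatellites. I'd check these in order:

- The markers may be too weak. Shuffle alleles among individuals within each locus and rerun. If these unrelated animals also give about 65, your estimate is mostly noise. For the real data, allow polygamy in both sexes, use realistic error rates, and compare weak and no sibship priors across three seeds.
- Cleaning may have removed relatives. If so, restore them, because both methods need that signal. Pruning inflates LD Ne and leaves the sibship method with mostly spurious matches.
- The sample may be clustered or mix ages. Larvae from a few pools overrepresent a few mothers, so see whether families map onto pools, and sample more widely if they do. Mixed generations can be mistaken for siblings, so run one cohort with adults as candidate parents. That estimates the effective number of breeders.
- Rare alleles may be lifting the LD estimate. Compare frequency cutoffs of 0.02 and 0.05, and drop loci with clear null alleles.

Before any long runs, compare the confidence intervals, using the jackknife for LD. A twofold gap can be ordinary sampling error. If they overlap broadly, report both, and if the sibships prove unreliable, lean on LD from the unpruned sample.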